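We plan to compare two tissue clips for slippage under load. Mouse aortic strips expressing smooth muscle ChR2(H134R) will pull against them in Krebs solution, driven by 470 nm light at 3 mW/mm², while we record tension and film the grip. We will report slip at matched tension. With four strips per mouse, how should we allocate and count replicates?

Your stimulus can probably produce force in two ways, which misleads whenever someone blocks one and interprets what remains. Likewise, inhibiting nitric oxide barely relieves adjuvant suppression of cultured T cells while prostaglandin still acts. Bright light largely bypasses L-type block, apparently through calcium entry via ChR2, and raises cell pH, so blocker assays need paired light-response curves to find where nifedipine abolishes contraction.

You, however, attribute nothing to a channel. A clip feels the same measured load wherever the calcium came from, so keep your illumination. Randomly assign two strips per mouse to each clip, average them, and analyse the paired differences with the mouse as the replicate.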